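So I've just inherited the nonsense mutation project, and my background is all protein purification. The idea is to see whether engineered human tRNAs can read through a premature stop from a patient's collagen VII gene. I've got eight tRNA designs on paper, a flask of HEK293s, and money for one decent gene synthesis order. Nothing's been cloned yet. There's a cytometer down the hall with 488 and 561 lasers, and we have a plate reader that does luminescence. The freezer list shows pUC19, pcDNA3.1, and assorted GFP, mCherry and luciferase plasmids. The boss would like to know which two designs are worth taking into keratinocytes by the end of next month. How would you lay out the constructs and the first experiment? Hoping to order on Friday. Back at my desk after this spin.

I'd put each tRNA in pUC19, co-transfect it with an mCherry-stop-GFP reporter, and rank the designs by flow. Red marks transfected cells and green reports readthrough.

1. Order eight tRNA cassettes with identical flanks: about 100 to 200 bp upstream from a well-expressed human tRNA gene, and a short trailer with a Pol III terminator. The promoter is internal, and cells add the CCA end. Buy them cloned if affordable, in pUC19 or a similar plain backbone, since a strong Pol II cassette such as a CMV-driven marker on the same plasmid can sharply reduce tRNA activity.

2. In the same order, get the patient's stop with about ten native codons on each side, since context affects readthrough, plus the wild-type version. Before Friday, check that every anticodon matches that stop.

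3. Assemble each context in frame between mCherry and GFP in pcDNA3.1, removing mCherry's stop and GFP's start codon. End GFP with a different stop from the patient's. Sequence everything and make low-endotoxin preps, allowing about three weeks including synthesis.

4. Transfect HEK293s at about 70% confluence in 24-well plates, using 250 ng each of reporter and tRNA plasmid. Include both reporters with empty pUC19, plus untransfected and single-colour controls. Freeze some cells and practise with your GFP plasmid while you wait.

5. At 48 hours, read GFP off the 488 laser and mCherry off the 561, collecting 10,000 live, single, red cells. Take the median green/red ratio, subtract the no-tRNA background, and express it as a percentage of wild type.

6. Run three independent transfections, then titrate the best designs from 25 to 250 ng, topping up with pUC19.

Choose the two that work at low doses without reducing cell numbers, since delivery to keratinocytes will be poorer. Favour designs that restore the original amino acid, because GFP won't tell you whether the collagen folds.

If the signal is too close to background, swap GFP for luciferase, which is more sensitive.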